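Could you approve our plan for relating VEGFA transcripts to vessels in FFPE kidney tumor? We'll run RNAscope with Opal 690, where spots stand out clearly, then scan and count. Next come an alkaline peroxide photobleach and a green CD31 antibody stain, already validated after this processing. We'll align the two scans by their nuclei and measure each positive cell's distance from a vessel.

A harsh treatment in the middle of a workflow always makes me ask what has yet to be read, because damage biases only the measurements that follow it. This bleach impairs RNAscope when done before hybridization, probably by degrading RNA, and it can destroy dyes when done after detection. When spots must be imaged afterwards, it therefore goes between AMP3 and the first HRP reagent, where the assembled trees tolerate it.

Your spots will already be scanned and counted. The bleach may well damage both RNA and Opal dye, but the second scan needs only nuclei and CD31. Run the plan as written, taking transcript counts from the first image and vessel positions from the second.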